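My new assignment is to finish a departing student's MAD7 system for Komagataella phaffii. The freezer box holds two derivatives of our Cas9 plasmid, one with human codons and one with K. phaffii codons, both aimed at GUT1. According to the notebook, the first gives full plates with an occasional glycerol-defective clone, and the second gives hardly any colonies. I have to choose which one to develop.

Plates like these reflect two filters: a cell must survive transformation, and enough enzyme must reach its nucleus to cut. Both plasmids inherited Cas9's SV40 nuclear localization signal, which often serves MAD7 badly here. That could explain my full but mostly unedited plates. The sparse ones fit the tendency of host-optimized MAD7 to lower yield, perhaps through toxicity, though that is unproven.

Simply choosing between these two would leave the likeliest fault in place. I'll first give the human-codon gene one C-terminal signal from K. phaffii Set7 in place of SV40. That change can turn rare disruption into something like half the colonies.

I also want a grid, because a signal that suits one coding sequence may fail with another. Both existing genes and another human-codon version will each get each signal. With promoter and guide unchanged, I'll count transformants and test 50 randomly chosen ones per plasmid on glycerol.

The basis for preferring Set7 is slim, so I'll repeat the transformation and try other guides and genes before settling.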